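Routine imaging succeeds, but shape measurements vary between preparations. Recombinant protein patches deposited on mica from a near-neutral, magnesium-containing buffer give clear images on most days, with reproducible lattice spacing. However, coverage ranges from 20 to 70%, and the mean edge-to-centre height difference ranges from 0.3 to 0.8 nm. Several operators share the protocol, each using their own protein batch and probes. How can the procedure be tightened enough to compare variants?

First find out whether batch or measurement dominates: reprocess existing images with one masked flattening script, then have each operator image one shared batch. Remaining differences implicate deposition, probes or force, while agreement implicates the batches.

Then standardize:

- Use single-use aliquots of gel-filtered protein and one buffer stock.
- Fix adsorption time and rinsing, adjusting concentration for 30 to 40% coverage.
- Use one calibrated probe type at about 100 pN.
- Compare isolated patches of similar diameter, since size can affect shape.
- If the protein is His-tagged, keep the tag intact in every batch and test pH 6.5 without magnesium. Direct adhesion may flatten patches, whereas tag tethering can let them bend.

Run variants blind beside a reference protein each session, with at least three independent preparations each, and treat preparations as the replicates. If scatter persists, use one operator and report differences from that day's reference.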